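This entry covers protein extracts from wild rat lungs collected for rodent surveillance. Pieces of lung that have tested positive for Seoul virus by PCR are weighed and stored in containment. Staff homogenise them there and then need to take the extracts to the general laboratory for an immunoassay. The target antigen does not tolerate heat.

Most people would reach for 1% SDS and confirm that it kills virus stock. However, hantavirus-infected monolayers can remain infectious after 30 unheated minutes in it, while milder 0.5% NP-40 can leave nothing detectable. Neither outcome is established for lung.

1. Regard 0.5% NP-40 for 30 minutes only as a candidate, because chemical strength cannot rank buffers for safety.
2. Test the complete buffer on replicate infected tissue at the greatest mass and least volume, because free virus does not represent a homogenate.
3. Perform dilution and 100-kDa ultrafiltration twice, because detergent harms indicator cells.
4. Process saline-treated infected lung alongside, and spike processed uninfected extract with a little virus. Both must grow, because PCR-positive tissue may yield no culturable virus and residues may suppress growth.
5. Culture on fresh cells for at least 7–9 days, preferably with passages, and assay supernatants by plaque immunostaining, because infection is seldom visible.
6. Reject the treatment if any replicate is positive, since even a few survivors can multiply. Otherwise, obtain biosafety approval before release.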